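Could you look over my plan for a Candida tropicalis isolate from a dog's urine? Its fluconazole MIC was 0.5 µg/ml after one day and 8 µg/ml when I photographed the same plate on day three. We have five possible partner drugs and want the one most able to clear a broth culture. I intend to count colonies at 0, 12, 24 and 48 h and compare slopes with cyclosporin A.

That sixteenfold MIC rise points to tolerance: your isolate grows slowly in fluconazole over several days. A partner could therefore produce an impressive slope and still allow regrowth after your last sample, as cyclosporin can.

Start near 10⁵ CFU/ml, include untreated and single-drug controls, and continue every culture to 72 h. Plate washed cells without drug, using 100 µl undiluted plus dilutions. Order the partners by their log₁₀ drop from 0 to 72 h, tying those below 10 CFU/ml. The evidence comes from limited C. albicans work, so check your own curves for late rises.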